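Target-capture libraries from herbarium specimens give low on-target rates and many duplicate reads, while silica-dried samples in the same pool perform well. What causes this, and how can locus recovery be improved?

The likeliest cause is low library complexity. Herbarium DNA is short, damaged and often scarce, so few distinct molecules become library, and PCR copies those repeatedly. Pooling makes this worse because the silica-dried libraries contribute far more capturable molecules and take most of the reads. Their success suggests that the baits and reagents are fine. Adapter dimers and fungal or bacterial DNA can lower the on-target rate further.

To separate these, examine insert sizes and adapter content, classify the off-target reads, and plot unique on-target reads against sequencing depth. An early plateau means that the library is exhausted and needs remaking. A curve that is still rising justifies recapture or more sequencing, while abundant microbial reads call for cleaner tissue or a larger share of the pool.

For new libraries, use an extraction that retains short fragments, and aim for 100 to 200 ng of input where possible. Skip shearing if the DNA is already below about 500 bp, and use bead cleanups at around 1.8x, tightening the ratio after PCR if dimers remain. Set the cycle number by qPCR, often 8 to 12, and avoid polymerases that stall at uracil. Two independent libraries add more information than extra cycles on one. For very scarce DNA or fragments below about 100 bp, single-stranded preparation is usually worth the cost.

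Capture herbarium libraries separately, in pools of about four to eight of similar quality, with at least 100 ng of each. Hybridize at 60 to 62 °C for 24 to 48 hours. A second capture can raise the on-target rate, but it cannot restore missing molecules, so reserve it for complex libraries.

Before returning to the bench, try a target file with closer relatives and a lower assembly coverage cutoff in HybPiper. If contigs still fail, map deduplicated reads to loci from a related silica-dried sample, masking low-depth sites and damaged read ends. The off-target reads may also yield useful plastid sequence.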